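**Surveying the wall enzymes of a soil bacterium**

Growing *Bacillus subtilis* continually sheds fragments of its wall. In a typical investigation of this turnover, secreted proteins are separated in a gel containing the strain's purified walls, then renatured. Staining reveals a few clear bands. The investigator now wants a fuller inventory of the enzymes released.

Cast the gel with autoclaved, exponential-phase cells of a poorly cross-linked mutant of the same strain. Normal walls probably hold together after limited cutting, so weak hydrolases can leave no band. Deleting class A penicillin-binding proteins provides such a substrate in *Enterococcus faecalis*; elsewhere, verify reduced cross-linking by muropeptide analysis. Changing strains instead can cost sensitivity. Prepare both acid-stripped and unstripped cells, because losing wall polymers helps some enzymes and stops others. The benefit is known for only one enzyme, so judge it against parental cells prepared identically.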